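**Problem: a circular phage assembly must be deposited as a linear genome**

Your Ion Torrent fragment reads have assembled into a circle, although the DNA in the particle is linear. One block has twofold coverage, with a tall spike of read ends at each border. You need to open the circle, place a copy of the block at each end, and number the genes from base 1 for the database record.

Confirm both ends by run-off Sanger sequencing before you fix the numbering. A library that underrepresents terminal DNA moves the spike and the coverage border inward together. A convincing, repeatable border can therefore be about 75 bp short, even if the other is correct. Your record would then lack terminal bases and understate the repeat, and a shortfall on the left would offset every gene coordinate.

1. Place an outward-facing primer within the block, 150–250 bp from each spike.
2. Sequence directly from virion DNA, continuing well past the spike.
3. Locate the extra, untemplated A where the trace falls to about half height. The preceding base is the end.
4. Redefine the repeat from these two ends, copy it to both ends of the record, and number the genes.

If you must deposit first, annotate the repeat length as a likely minimum and both termini as approximate, possibly roughly 75 bp further out. Do not pad the sequence. That distance is sparsely documented, and your traces may show no shortfall or a larger one.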